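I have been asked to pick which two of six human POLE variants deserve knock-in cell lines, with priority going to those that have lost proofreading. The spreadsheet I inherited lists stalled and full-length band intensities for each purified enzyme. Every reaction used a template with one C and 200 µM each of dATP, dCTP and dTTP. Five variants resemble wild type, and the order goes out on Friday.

I should retest on a lone A, G or T before dropping any candidate. Without dGTP, normal Pol ε gets past C, mainly using A, about as easily as exonuclease-dead enzyme, so those five could still be defective.

I will leave out each site's complement, keep the remaining dNTPs at 200 µM and give activity-matched enzymes a several-hundredfold DNA excess. Then I can rank by 100 × full-length / (full-length + stalled), remembering that this is no cellular mutation rate. Labs do not all agree on the pattern, so I will first check that wild-type and exonuclease-dead controls differ on my templates.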